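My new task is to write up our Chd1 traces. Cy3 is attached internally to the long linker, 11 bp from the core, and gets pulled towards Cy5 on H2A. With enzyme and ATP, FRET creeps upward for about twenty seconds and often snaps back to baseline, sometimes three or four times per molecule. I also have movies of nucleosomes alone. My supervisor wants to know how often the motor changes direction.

Most people would count the drops and divide by observation time. But our dye has to enter the core, where it might jam and let the DNA slip back. Repeated snaps to baseline fit that picture.

So I will first run a native sliding gel with this exact construct beside unlabelled and exit-labelled versions, matching linkers and conditions. I will compare band positions and fraction shifted, meaning product intensity over total nucleosome intensity.

I also need movies with enzyme only and with a non-hydrolysable analogue. Binding can give about half the rise and just as many resets. Within one octamer labelling class, with blinks and bleaching removed, I will credit hydrolysis only with the excess in peak height and reset frequency.

If our construct slides poorly, I will report inward movement with possibly dye-induced failures, claim no reversal, and switch to an exit-side dye while keeping the entry linker long. Obstruction has narrow support and other labs' findings vary, so our own gel must decide. Normal sliding with ATP-dependent resets would leave reversal plausible.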